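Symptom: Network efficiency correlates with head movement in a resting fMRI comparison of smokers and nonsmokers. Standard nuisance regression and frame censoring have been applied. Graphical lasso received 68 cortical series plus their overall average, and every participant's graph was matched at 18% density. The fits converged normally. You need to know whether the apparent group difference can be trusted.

Likely cause: Graphical lasso stays motion-sensitive between roughly 5% and 25% density, with few effects only beyond that range. Supplying the global average as another variable does not change this.

Fix: Drop that variable, g, from the network. Fit x = a + b·g + e to every cortical series x, then rerun on the residuals e. Expect weaker motion correlations.

Check: This remedy has had little replication with graphical lasso, so bootstrap the change in motion correlation, keeping each participant's two results paired. Report both analyses, because global regression can itself distort group contrasts.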